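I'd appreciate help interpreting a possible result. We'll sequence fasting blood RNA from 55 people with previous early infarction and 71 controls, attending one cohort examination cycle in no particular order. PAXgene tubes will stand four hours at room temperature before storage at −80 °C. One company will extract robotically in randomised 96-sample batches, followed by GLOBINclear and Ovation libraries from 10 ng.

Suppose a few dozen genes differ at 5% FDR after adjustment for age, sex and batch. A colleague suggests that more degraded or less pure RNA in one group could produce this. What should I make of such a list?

Sequencing counts reflect how many amplifiable fragments of each transcript reach the library. Degradation can alter that representation, and contaminants can inhibit reverse transcription, particularly with a small input such as 10 ng. The colleague's mechanism is therefore real, but to generate this list it would need to differ systematically between the groups.

Little in this design would make it do so. PAXgene reagent lyses cells and stabilises RNA on collection, and four hours at room temperature is within normal handling, which calls for at least two. Participants attend in no particular order during one cycle, so storage times should be similar. Extraction is robotic and randomised, and batch is in the model. A long-past infarction is also unlikely to alter RNA survival in the stabiliser. Remaining variation in quality should mainly add noise, and if the groups had no biological differences, the usual result would be few or no genes passing the threshold. Comparing RNA integrity and gene-body coverage between groups would readily reveal a chance imbalance.

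The counts also respond to which cells are in the blood and what those cells have been exposed to. People with a previous infarction are much more likely to take statins or aspirin and may differ in smoking history and leukocyte proportions. Such differences could plausibly account for a few dozen genes. They would be real differences in blood RNA, but they limit what can be said about cause.

The list is best read as a credible set of expression differences associated with previous early infarction, with a small number of false discoveries expected. Differential degradation or purity is an unlikely explanation. Examining blood counts, smoking and medication will help establish what the genes reflect before any is proposed as a marker of predisposition.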